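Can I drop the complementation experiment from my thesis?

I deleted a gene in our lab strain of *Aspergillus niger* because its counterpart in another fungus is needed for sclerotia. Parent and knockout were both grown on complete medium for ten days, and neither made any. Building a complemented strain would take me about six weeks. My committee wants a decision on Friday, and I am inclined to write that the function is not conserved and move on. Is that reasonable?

Postpone the decision until you have grown both strains on malt extract agar with 1% (v/v) Triton X-100. The laboratory strain makes essentially no sclerotia on ordinary media, so your knockout would match it even if the gene were indispensable. The detergent can bring them out within a week. You do need the malt base or another permissive agar, because induction fails on complete and minimal media.

Spread roughly 25–100 conidia per plate, favouring the low end, and pour matching plates without detergent. Keep them at 30°C with consistent lighting. On day 6, inspect colony margins under a stereomicroscope and divide the sclerotia on well-separated colonies by the number of those colonies. Check again on day 14 for late formation. Do about three independent runs, each with the parent on the same batch.

If the parent responds and the knockout grows adequately but consistently makes fewer, complementation is worth your six weeks. If both respond alike, report no detected effect on Triton-induced formation. If the parent stays bare, the question remains open.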